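Can samples made nominally equal still differ in a way that counts? Microbiologists score antibody targeting of gut bacteria by sequencing coated and uncoated fractions. Even after both are trimmed to equal read counts, the original imbalance can affect the score, possibly because error filtering strips rare variants from smaller libraries. A background quantity can thus survive standardisation and pose as biology.

**Exercise**

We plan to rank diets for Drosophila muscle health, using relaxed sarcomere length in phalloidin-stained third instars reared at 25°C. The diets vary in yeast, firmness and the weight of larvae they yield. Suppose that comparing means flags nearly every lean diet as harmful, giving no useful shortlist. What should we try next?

**Solution**

Choosing one instar, like equalising reads, leaves a difference that can feed into the measurement. Here it is body size. Sarcomeres can lengthen as larvae grow, so lean diets may seem to damage muscle when they merely produce smaller animals.

Results are mixed between laboratories, so first plot sarcomere length against fibre length within each diet. Use one muscle, such as VL3, pinned consistently. Then fix a shared fibre-length window, perhaps 400–500 µm, and compare per-larva means inside it. Differences that disappear may reflect size alone. Avoid stocks marked with Tubby, which shortens sarcomeres, and measure crawling on each shortlisted diet, since reduced contraction can lengthen them.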